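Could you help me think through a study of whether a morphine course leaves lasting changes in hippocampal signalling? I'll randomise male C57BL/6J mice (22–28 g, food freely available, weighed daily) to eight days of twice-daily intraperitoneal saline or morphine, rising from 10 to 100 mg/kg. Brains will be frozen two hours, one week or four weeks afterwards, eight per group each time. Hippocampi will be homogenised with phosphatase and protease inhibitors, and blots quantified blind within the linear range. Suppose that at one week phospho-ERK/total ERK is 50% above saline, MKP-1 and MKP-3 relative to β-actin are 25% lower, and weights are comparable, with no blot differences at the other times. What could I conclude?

My first thought is whether something other than morphine exposure separates the groups. Escalating to 100 mg/kg usually costs mice weight, roughly a tenth of it, and reduced feeding can affect hippocampal signalling. To explain this result, though, the metabolic effect would have to be invisible at two hours, when the weight deficit should be near its greatest, and then raise ERK phosphorylation by half once weights are comparable. A delayed response to refeeding is conceivable, but I think it an unlikely main cause, and I wouldn't require pair-fed controls to report the finding.

Next I wonder about collection, since phospho-ERK shifts within minutes of handling or death. That would need to differ systematically between the one-week groups. With randomised, time-matched saline controls collected in the same way, I see no reason it should. A few minutes' variation would also be a poor explanation for a quarter less of two phosphatase proteins.

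Then I ask how far the mechanism follows. MKP-1 and MKP-3 both dephosphorylate ERK, so less phosphatase alongside more phospho-ERK is coherent. But the blots measure phosphatase abundance rather than activity, increased upstream MEK signalling could contribute, and a homogenate doesn't tell me that the changes occur in the same cells. That limits the explanation without undermining the observation.

I would conclude that this morphine course produces a delayed change in hippocampal signalling in male mice, with increased ERK phosphorylation and reduced MKP-1 and MKP-3 one week into abstinence, consistent with weaker dephosphorylation of ERK. The change outlasts the drug but is no longer detectable at four weeks, so I'd describe it as transient, with the treatment-by-time interaction supporting that description and the four-week confidence intervals showing how much could remain. Showing that the phosphatase loss causes the ERK increase would take an intervention, such as restoring MKP expression.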